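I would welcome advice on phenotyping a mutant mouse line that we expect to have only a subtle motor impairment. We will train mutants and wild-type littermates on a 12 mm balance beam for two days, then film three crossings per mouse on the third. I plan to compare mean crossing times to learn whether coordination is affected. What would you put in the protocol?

You expect a subtle impairment, yet time is your only measure. In at least one mildly impaired line, mice unable to walk the beam often crawl over at about walking speed, leaving times looking normal.

Film three trials each at 12, 10, 8 and 6 mm, since a difference can be confined to the middle sizes. Have a blinded scorer mark walks, crawls (belly dragging or side clasping) and failures (falls, jumps or rescues). For each mouse and diameter, divide walks by attempts. Keep times and hindlimb slips too.

Why would a mouse crawl? Poor coordination is the likely explanation, but fear, motivation or build may play a part. That uncertainty leaves the scoring unchanged, though you should examine weight, strength and gait before claiming a coordination deficit.

The picture varies across labs, with some crawling lines also slower or slipping more. Compare your own times by genotype and by style on each beam. If mutants crawl or fail more while keeping pace, lead with walking success.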